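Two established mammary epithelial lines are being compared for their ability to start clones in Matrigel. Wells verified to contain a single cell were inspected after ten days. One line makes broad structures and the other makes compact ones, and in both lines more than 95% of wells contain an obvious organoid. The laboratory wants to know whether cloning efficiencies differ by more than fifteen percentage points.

Let v be the fraction of wells with organoids, and let h be the share of the remainder concealing a clone. True cloning efficiency is f = v + (1 − v) × h. The second term matters when many wells look empty and one population grows tiny clones, which is when every well needs replating into a colony assay. Here 1 − v is below 0.05, so even h = 1 adds under five points and cannot conceal a fifteen-point gap. Use the ordinary organoid fractions, and report their difference with a confidence interval.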